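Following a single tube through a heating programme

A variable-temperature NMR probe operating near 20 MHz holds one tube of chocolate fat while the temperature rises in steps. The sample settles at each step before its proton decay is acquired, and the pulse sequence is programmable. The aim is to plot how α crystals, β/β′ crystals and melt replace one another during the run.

At every step, the signal is a population-weighted sum of decays. Strong dipolar coupling gives β/β′ a fast, oscillating decay, looser α packing gives a roughly Gaussian one, and molecular motion gives slower exponentials.

Real β/β′ is unlikely to follow a single shape. With only one function per phase, least squares reduces the mismatch by raising the α amplitude, even enough to make α appear dominant during melting. The model must therefore give β/β′ more freedom and α less.

Acquire 100 µs of FID and then a CPMG train spanning the liquid decay, which helps separate melt from semisolid. Build a matrix K with these columns:

- Twenty α functions, exp[−½(t/T)²], span 11–13 µs linearly.
- Forty β/β′ functions, exp[−½(Bt)²]·sin(At)/(At), span 0.145–0.190 rad/µs linearly. Fix B beforehand using well-tempered fat.
- Three sets of 100 logarithmically spaced exponentials cover 17–45 µs (also β/β′), 50 µs–2 ms (semisolid) and 2 ms–1.2 s (liquid).

For each decay y, minimise ‖Kc − y‖² with c ≥ 0, then plot each class's share of Σc. Validation is limited, so confirm selected temperatures by diffraction and treat the curves as semi-quantitative.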